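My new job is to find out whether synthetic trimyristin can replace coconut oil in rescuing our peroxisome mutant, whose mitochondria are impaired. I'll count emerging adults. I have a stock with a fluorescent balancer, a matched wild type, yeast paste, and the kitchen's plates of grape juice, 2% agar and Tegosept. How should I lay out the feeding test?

Mistaking heterozygotes for rescued mutants is the obvious fear, but the fluorescent balancer lets me sort them out as larvae.

What holds my attention is that these animals will sit on a chemical that acts where they are already weak. Giving it to everyone only makes things fair if it affects every diet equally. It could tip over the animals on a slightly harsh treatment and spare the rest.

Tegosept is nipagin, which can injure mitochondria, and trimyristin could be the slightly harsh treatment. The two burdens probably add up, although the mechanism is unproven. I might write "inactive" beside a fat that works.

Since nipagin can conceal synthetic rescue while leaving the oil's intact, my positive control won't warn me. I'll cross agar with and without it against plain paste, trimyristin and 5% oil, in both genotypes, keeping dose and delivery fixed. Each condition gets at least five fresh plates of 25 first instars. I'll call trimyristin sufficient on nipagin-free agar if it beats plain paste there.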